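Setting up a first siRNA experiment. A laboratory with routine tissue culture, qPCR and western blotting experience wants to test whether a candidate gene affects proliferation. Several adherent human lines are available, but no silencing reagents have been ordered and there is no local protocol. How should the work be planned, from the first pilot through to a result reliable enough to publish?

Start by choosing cells that express the gene, since a published knockdown in a line is no guarantee. Shortlist lines in DepMap, checking the gene's dependency scores too, and cross-check untreated controls from several unrelated RNA-seq datasets. Values consistently below about 1 TPM usually mean there is nothing to silence. Before ordering siRNAs, confirm in your own stocks by qPCR (ideally Ct below 30 and less than about five cycles behind TBP) and western blot with a validated antibody. Take forward two authenticated, mycoplasma-free lines.

Order three or four individual siRNAs, a non-targeting control and a positive control such as PLK1 siRNA, which visibly kills well-transfected cells. For the pilot, reverse transfect in 24-well plates with 10 nM siRNA and 0.5 to 1.5 microlitres of RNAiMAX per well, including lipid-only and untreated wells. Choose the mildest effective condition, then measure target mRNA at 48 hours and protein at 72. Keep at least two siRNAs giving 70 to 80% knockdown or better, at the lowest effective dose.

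For proliferation, seed roughly 1,000 to 3,000 cells per well in 96-well plates, filling the edge wells with PBS. Count cells daily for four or five days, keeping controls subconfluent and confirming that knockdown lasts. Add EdU and a death marker to distinguish arrest from killing, since metabolic assays alone can mislead.

For publication, run at least three independent transfections, treating each as one replicate, and repeat in the second line. Off-target effects often slow growth, so seek agreement between siRNAs and rescue with an siRNA-resistant cDNA. CRISPRi is a good independent confirmation, and is better for long assays or very stable proteins.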